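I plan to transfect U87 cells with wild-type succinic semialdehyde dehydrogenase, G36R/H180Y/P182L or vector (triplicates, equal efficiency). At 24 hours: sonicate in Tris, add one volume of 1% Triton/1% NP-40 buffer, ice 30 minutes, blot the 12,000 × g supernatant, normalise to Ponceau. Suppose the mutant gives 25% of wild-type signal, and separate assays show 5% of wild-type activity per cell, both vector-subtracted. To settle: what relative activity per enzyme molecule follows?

I start with 5% of the activity divided by 25% of the protein, which gives 0.20. Activity per cell and signal per total protein are comparable provided the cultures have similar protein per cell, which seems reasonable after 24 hours.

Could I be discarding mutant enzyme in the pellet? Sonication followed by 30 minutes in 0.5% of each detergent should readily release a mitochondrial matrix enzyme. At roughly 1–2 mg/ml cell protein, my 10 mg/ml detergent is unlikely to run out. True aggregates could still sediment, but to halve my estimate, the pellet would need to hold as much mutant as the supernatant, with little wild type lost. That is possible with overexpression, although mitochondrial proteases have had hours to clear misfolded subunits, and nothing here points to aggregation. Any hidden inactive protein would also lower the activity per total molecule, so it could not explain away the defect.

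I also wonder about saturation of the wild-type band. If it read twofold too low, true mutant abundance would be 12.5% and relative activity 40%. Erasing the defect would take fivefold compression, which is unlikely at a sensible exposure and would be obvious in a short lysate dilution series.

I therefore get about 20% of wild-type activity per soluble enzyme molecule. The twentyfold loss per cell divides into roughly fourfold less soluble enzyme and fivefold less activity from each molecule, on average.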